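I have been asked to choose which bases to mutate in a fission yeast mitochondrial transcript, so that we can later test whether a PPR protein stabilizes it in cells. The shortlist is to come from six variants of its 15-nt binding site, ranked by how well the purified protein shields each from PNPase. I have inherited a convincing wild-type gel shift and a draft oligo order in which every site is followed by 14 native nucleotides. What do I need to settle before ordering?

I should end every RNA 0–1 nt after the site, with a 3′ hydroxyl, and rank by full-length survival. Once loaded on a tail, PNPase may push the protein off, and about 8 nt may be enough. With the drafted oligos, wild type and variants could all vanish alike, leaving me no basis for choosing mutations.

I'll start with wild type, holding trace labelled RNA with about 1 µg protein in 15 µL on ice for 20 minutes. Digestion will take 30 minutes at 25°C with 0.2 µg PNPase and 2 mM each of magnesium and phosphate. My score is the full-length signal divided by that in a protein-only lane, with no shorter band expected.

Even partial protection will do, provided it rises with dose and disappears with BSA or a matched nonbinding RNA. Unprotected variants will get gel shifts.

The tail warning rests on one protein, and other labs' results are mixed, so I'll include one tailed wild-type RNA to check. The ranking will nominate mutations, but only the cell work can establish stabilization.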